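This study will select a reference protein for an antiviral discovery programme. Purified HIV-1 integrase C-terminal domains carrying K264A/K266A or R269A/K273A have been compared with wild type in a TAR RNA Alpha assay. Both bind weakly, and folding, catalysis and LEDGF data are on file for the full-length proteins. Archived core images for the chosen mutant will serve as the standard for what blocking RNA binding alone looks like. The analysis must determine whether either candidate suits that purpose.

Measure INI1/SMARCB1 binding alongside TAR binding before accepting either reference. Both partners need the same C-terminal residues, and the controls on file cannot reveal a double loss.

GST-tagged domains will be tested against His-SUMO-INI1 183–304 and biotinylated TAR on parallel plates, at about 100 mM NaCl and subsaturating concentrations. W235F will represent retention of both interactions, and W235E loss of both. The endpoint for each partner will be (mutant − background)/(wild type − background).

A candidate will qualify only if TAR binding is lost while INI1 binding remains comparable to wild type and W235F, within replicate variation. Full-length pull-downs will confirm the classification, particularly for K264A/K266A, whose INI1 defect rests on isolated-domain evidence.

Neither candidate is expected to qualify, because each impairs the two interactions to a similar degree. In that event, its images will be labelled as showing disruption of the shared RNA/INI1 surface. A compound that produces similar cores will not be assigned an RNA-specific mechanism from that resemblance. Such a claim will require independent evidence.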